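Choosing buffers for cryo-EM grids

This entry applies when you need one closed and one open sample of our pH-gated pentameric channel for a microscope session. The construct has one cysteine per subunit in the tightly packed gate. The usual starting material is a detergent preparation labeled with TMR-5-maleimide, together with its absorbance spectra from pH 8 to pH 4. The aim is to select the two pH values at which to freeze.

Calling the sample with the strongest 520 nm band "closed" could swap your two conditions. That band comes from face-to-face dye dimers. A rigid gate can hold short-tethered dyes close yet prevent them from aligning, so stacking may increase on opening. Choose buffers from homo-FRET, the transfer between identical dyes that lowers anisotropy when they are near each other.

1. Label one batch at 0.05 and another at 0.5 dye per subunit. At labeling fraction p, the share of pentamers with k dyes is C(5,k)p^k(1−p)^(5−k). Labeled particles therefore carry mostly one dye in the first batch and several in the second.

2. Titrate both, recording A520/A554, mean emission wavelength and r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH. V and H denote polarizer settings, with excitation first. The sparse batch should barely change, which excludes direct pH effects on the dye.

3. Subtract heavy-batch r from sparse-batch r. The end of the titration with the smaller gap has the more widely separated sites. This is the step that assigns your states.

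4. Confirm that mean lifetime is constant across batches and pH. If it shortens, postpone the assignment, because quenching raises r without any separation.

5. Fit anisotropy decays to two exponentials, with one slow tumbling time shared between batches at each pH. Reduced initial anisotropy in the heavy batch indicates transfer too fast to resolve and supports close packing.

6. Fit each readout to its own sigmoid and compare the midpoints with channel activity. Spectral midpoints can be offset, so freeze on the two anisotropy plateaus. Do not derive gate diameters without modeling dimers and mixed labeling.

7. Record the dimer band's direction in known states before using it for routine batch checks. Evidence for increased stacking on opening is limited, its mechanism is unproven, and flexible sites may behave conventionally.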